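## Open synaptosomes have wider clefts in some preparations

In at least one kind of adult rat hippocampal preparation imaged by cryo-electron tomography, synaptosomes retaining only an open patch of postsynaptic membrane have clefts of about 40 nm. That is roughly 30% wider than at intact synapses in newborn-rat cultures. Isolated terminals with a sealed postsynaptic compartment, called synaptoneurosomes, are close to the cultured value, at a little over 30 nm. Cultures also differ in age, buffer and imaging conditions, so the excess over intact adult tissue is unproven.

It is tempting to pool isolated terminals, or to take a preserved-looking postsynaptic density as a sign of native spacing. But postsynaptic density clusters have similar widths in all three groups, even though the clefts differ. Pooling hides a gap of about 8 nm and makes your mean depend on the mix of terminals.

## Where the difference applies

The 40 nm width holds for likely excitatory terminals isolated in low-salt sucrose with EDTA, without protease inhibitor, dithiothreitol (DTT) or gradient purification. The sealed value covers preparations both with and without the two additives, so the gap within one buffer could differ from 8 nm. With these additives, or with other buffers, purification methods or tissues, allow for a difference, but do not apply 30% as a correction factor.

The cause is unproven. Different adhesion molecules might survive isolation in the two classes. Alternatively, the cleft might swell in this buffer once the torn membrane loses mechanical support.

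## Collecting both classes

One workable recipe is to homogenize tissue in ice-cold 0.32 M sucrose, 4 mM HEPES and 1 mM EDTA at pH 7.4, then spin at 800 g for 10 minutes at 4°C. Immediately mix the supernatant 1:1 with 10 nm gold bead solution and freeze it on grids. Plan for only about one imaged terminal in five to be sealed.

## Comparing open and sealed clefts

By default, classify terminals as open or sealed on the postsynaptic side before measuring, and report their widths separately.

Sealed terminals give you an internal control matched for tissue, buffer and imaging. In existing tomograms from one buffer condition, measure about ten of each class per preparation with fixed membrane landmarks, ideally in three preparations. If open clefts are repeatedly several nanometers wider, do not treat their width as native. If the classes agree, do not assume the 30% excess applies to your protocol.

This comparison misses any shift shared by both classes. When you need native distances across the cleft, use intact synapses, or sealed terminals that match intact synapses measured the same way.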